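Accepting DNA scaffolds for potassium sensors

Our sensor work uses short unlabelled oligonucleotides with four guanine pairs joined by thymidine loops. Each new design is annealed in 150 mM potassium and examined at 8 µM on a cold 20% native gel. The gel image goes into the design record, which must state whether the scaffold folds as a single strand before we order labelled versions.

1. Keep slow candidates. Loop topology can place a two-tetrad monomer behind unfolded DNA, beside multimers, so rejecting by position can discard usable scaffolds.
2. Allow about two weeks in the cold, so that the species equilibrate.
3. Melt and cool at 8 µM, 295 nm and 0.2°C per minute. Strand association is slow, so hysteresis suggests multimers. Overlapping traces only support a monomer.
4. Read imino NMR shifts, because monomers and symmetric dimers both give eight peaks. Monomers have several above 12.0 ppm, while multimers lie mainly below 11.7 ppm.
5. Exchange into D2O. Monomer signals disappear at once, but buried multimer tetrads protect some protons overnight.
6. Dilute DNA and potassium tenfold in separate samples. Both changes favour monomers, whose share of the signal rises. A scaffold that associates at 400 µM may be almost wholly monomeric at 8 µM.
7. Record each conclusion with its concentration. Do not apply these NMR criteria to three-tetrad monomers, and recheck labelled versions, since additions may change the fold.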